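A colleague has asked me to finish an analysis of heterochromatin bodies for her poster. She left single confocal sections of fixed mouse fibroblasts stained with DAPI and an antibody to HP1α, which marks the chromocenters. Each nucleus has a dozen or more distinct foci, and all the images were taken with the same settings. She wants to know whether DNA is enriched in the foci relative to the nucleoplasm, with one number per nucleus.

I'll outline the foci from HP1α and measure their DAPI intensity against the surrounding nucleoplasm. Drawing them from the protein channel keeps me from selecting pixels for the very brightness I am testing.

Is there any reason to distrust DAPI here? The case I remember is the Pdd1p bodies of developing Tetrahymena macronuclei. Those are dim with DAPI but brilliant with anti-DNA antibody, and probably concentrate DNA while appearing to lack it. They call for the antibody, backed by in situ hybridization, because the unexplained bias might extend to other dyes. But these are mouse chromocenters, which are well known to be compact and DAPI-bright. That reversal doesn't occur in them, so her existing images will do.

I'll check for saturated pixels, exclude foci and nucleoli from the nucleoplasm region, and take background from a cell-free area. For each nucleus, I'll calculate (mean focus intensity − background) / (mean nucleoplasm intensity − background). I expect values above 1, which I'll plot as relative DAPI intensity and read as DNA enrichment in the ordinary way.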